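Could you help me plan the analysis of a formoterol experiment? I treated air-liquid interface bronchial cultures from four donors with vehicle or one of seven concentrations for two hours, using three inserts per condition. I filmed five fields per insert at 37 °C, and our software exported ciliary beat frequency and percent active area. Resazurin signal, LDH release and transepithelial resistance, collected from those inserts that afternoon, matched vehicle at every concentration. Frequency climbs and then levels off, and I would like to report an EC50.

You can fit this as an ordinary concentration-response experiment. Rising frequency would be suspect if your upper concentrations killed the tissue. Frequency and active area are calculated from the same pixel fluctuations, so both can look substantial over a largely dead epithelium, and one cannot vouch for the other. Your filmed inserts matched vehicle on three independent health measures, so there is no destroyed tissue to remove.

1. Apply your usual video checks. Discard recordings with drift, vibration or poor focus, and confirm that the frame rate was comfortably more than twice the fastest beat.
2. Accept frequency from fields whose active area exceeds your system's noise floor and where you can see beating. Mark frequency in the others as not quantifiable, but keep their area values.
3. Average the fields to obtain one frequency and one active area per insert. Five views of one insert are not five independent replicates.
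4. Express each frequency as 100 × insert frequency/mean vehicle frequency, using controls from the same donor and run.
5. For each donor, fit response = bottom + (top − bottom) × C^h/(EC50^h + C^h), where C is concentration and h is the Hill slope. Include vehicle and all seven concentrations.
6. Inspect the residuals, and check that the data define both plateaus and the rise between them. If they do not, give the highest concentration without an effect and the lowest with one.
7. Average the four log EC50 values, calculate a 95% confidence interval on that scale, and transform back. Report the maximum increase in hertz as well.

Show active area beside the frequency curves, and state the health results in a sentence so that readers can see why the whole range was used.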